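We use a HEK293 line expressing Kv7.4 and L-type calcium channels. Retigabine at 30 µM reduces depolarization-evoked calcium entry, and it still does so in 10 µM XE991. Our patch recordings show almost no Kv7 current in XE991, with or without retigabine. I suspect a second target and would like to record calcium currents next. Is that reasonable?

Yes, go ahead. A persisting retigabine effect can mislead when channels contain Kv7.5, because 10 µM XE991 blocks them only partly and the opener can raise their current above baseline. Your line expresses Kv7.4, which barely recovers. Results vary among laboratories, so block needs checking locally, and your recordings have already done that.

Isolate the calcium current under voltage clamp and apply identical voltage steps before retigabine, during it, and after washout. Include a time-matched vehicle control for rundown. Reversible inhibition would support calcium channels as your second target.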